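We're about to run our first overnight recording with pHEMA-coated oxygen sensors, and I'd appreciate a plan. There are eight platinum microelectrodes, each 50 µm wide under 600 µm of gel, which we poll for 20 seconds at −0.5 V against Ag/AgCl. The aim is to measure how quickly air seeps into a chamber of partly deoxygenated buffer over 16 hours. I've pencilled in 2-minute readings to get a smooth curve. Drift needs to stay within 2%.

Cut the number of pulses first, from 480 per electrode to about 16, by reading hourly. These sensors can gain around 0.1% in current with every pulse, even when oxygen has time to return. Your draft could produce an apparent rise of 40 to 50% in a perfectly sealed chamber, and you would mistake it for a leak.

Your allowance is tolerance divided by gain per pulse, so 2 / 0.1 gives 20 pulses, or one every 48 minutes at most. Extra points would reveal little anyway, as the gel takes well over half an hour to settle.

Next, do a 16-hour rehearsal, because that gain is only a first estimate. Use air-saturated, protein-free buffer in a thermostatted bath, with four sensors read hourly and four every 48 minutes. Plot the mean magnitude from the final 5 seconds of each pulse against time. Recalculate the percentage gain as 100 × fitted slope × interval / initial magnitude, and revise the allowance accordingly.

Then bracket the real recording with air-saturated readings. If they have increased, part of your apparent leak is probably sensor drift.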